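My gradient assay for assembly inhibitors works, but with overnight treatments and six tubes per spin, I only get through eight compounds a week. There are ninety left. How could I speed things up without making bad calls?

Shorten the treatment first. Use a known active to find the shortest exposure that gives a clear peak, ideally well under one doubling. Precursors should accumulate quickly, while longer exposure invites false positives from dying cells. In cold-grown E. coli, even a cell-wall drug like vancomycin can give a precursor-like 40S peak after one doubling, so check that such a control stays clean at your chosen time. Treat in parallel and freeze the lysates so the rotor never waits.

Two three-hour spins daily (SW41, 35,000 rpm), each with four compounds, vehicle and a positive control, would cover ninety in twelve running days. If rotor time is scarce, pool lysates in threes, provided your weakest positive remains visible at that dilution. Avoid pooling drugs in one culture, where they can mask each other.

Meanwhile, use plate growth curves to move lytic compounds to the back of the queue. Confirm hits from fresh cultures, check their peaks for unprocessed rRNA, counterscreen in cell-free translation, and retest a few negatives with longer exposure.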